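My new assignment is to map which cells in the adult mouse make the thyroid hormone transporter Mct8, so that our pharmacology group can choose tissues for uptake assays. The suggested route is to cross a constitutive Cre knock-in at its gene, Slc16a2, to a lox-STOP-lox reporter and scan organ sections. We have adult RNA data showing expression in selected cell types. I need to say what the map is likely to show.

The natural first move is to predict the map from adult RNA, but Cre also records expression in every ancestor of a cell. BCMA-Cre labels whole mice despite adult restriction to antibody-secreting cells, its gene being briefly active at the 4- to 8-cell stage.

I will inspect each stage from oocyte onward, continuing past implantation. Mct8-Cre leaves blastocysts unlabeled yet marks virtually everything by day 10.5, probably through a transcript peak near day 5.25, although that timing is inferred. I therefore expect near-universal labeling. I will propose adult-induced CreERT2, validated against uninduced controls.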